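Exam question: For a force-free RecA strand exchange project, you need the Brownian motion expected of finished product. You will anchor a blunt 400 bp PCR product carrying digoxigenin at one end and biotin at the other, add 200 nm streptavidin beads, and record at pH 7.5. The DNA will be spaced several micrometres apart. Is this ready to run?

Model answer: Beads held by two molecules would move too little, but the wide spacing makes these rare.

A short, anchored, fully paired molecule does resemble a poor exchange target. When a strand must invade such DNA, it seldom succeeds, probably for want of an unpaired starting point. With RecA at pH 7.5, this leaves almost no tethers unless the target is given single-stranded ends.

That difficulty requires an invasion step, however, and this calibration has none. The duplex already carries both labels, so tethers form by streptavidin binding biotin. Complete pairing is also just what a standard for finished product should have. Run it as written, and use the distribution of bead motion to recognise full-duplex products later.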